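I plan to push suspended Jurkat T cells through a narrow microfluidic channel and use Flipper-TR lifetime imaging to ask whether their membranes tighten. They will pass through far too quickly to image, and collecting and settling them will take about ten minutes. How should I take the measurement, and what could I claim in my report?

Stain the cells alive and fix them in 4% paraformaldehyde within about a minute of squeezing, alongside identically fixed, unsqueezed controls. In suspended MCF-7 cells, this captures a lifetime rise that disappears with another ten minutes' wait. If yours rises, you can write "fixed lifetime increased, probably reflecting higher tension at fixation." Quoting an absolute tension would go too far. Since you have Jurkats, first compare cells in 1× and 0.5× PBS, both live and fixed. Go ahead if the diluted sample reads longer both ways.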